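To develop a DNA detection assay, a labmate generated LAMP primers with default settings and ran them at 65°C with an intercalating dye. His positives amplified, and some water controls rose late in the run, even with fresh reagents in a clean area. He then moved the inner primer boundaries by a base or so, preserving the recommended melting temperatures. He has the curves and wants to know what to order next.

His adjustment left F1c and B1c near the customary 20-22 nt and 65°C, whereas faster or cleaner versions often lie at 12-17 nt. These segments pair within their own strand, which probably lets them work despite a low predicted Tm. Shorter inner primers may also interact less.

The next order should be a ladder that cuts both segments back from the 5′ end, leaving F2, B2 and the other primers alone. Suitable targets are 17 nt at 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C, using nearest-neighbor values for the segment only. AT-rich stretches may need extra bases. Each full primer needs a strict dimer check.

He should incubate replicate positives and water controls for 90 minutes, skipping no rung, because the trend is uneven. After ranking pairs by their worst control, he should use speed to decide among the cleanest. If all stay dirty, he needs another target site.

Support for these lengths is limited, so the winner still needs about 20 negatives and a dilution series in real sample matrix.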